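When can a total stand for one of its parts?

Guanine-rich RNA can fold within one strand or between several. When an enzyme unfolds it and a complementary strand captures it, both forms give the same product. Product can therefore accumulate while the single-strand form stays entirely folded.

In dilute microbial communities that degrade benzene using nitrate, nitrite can appear before any benzene goes, probably because other members consume vitamins first. Converting that nitrite into benzene loss invents degradation. In both cases, one source is credited with another's signal.

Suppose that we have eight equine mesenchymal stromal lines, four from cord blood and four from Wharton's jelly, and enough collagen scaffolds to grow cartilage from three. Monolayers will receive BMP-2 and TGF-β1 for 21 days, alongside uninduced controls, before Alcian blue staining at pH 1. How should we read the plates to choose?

A well's colour is also a total, and anything else that holds dye will inflate it. Deposited matrix corresponds to the single-strand fold or the benzene, and the second contributor is the cells themselves. Lines that make little cartilage can stain as strongly as good ones, but internally, so blueness could award them scaffolds. Uninduced controls cannot correct for cellular staining that arrives with induction.

Score where the stain lies before how much there is. Photograph coded wells at 10× and 20× in brightfield and phase contrast, before extracting any dye. Blue that follows cell bodies and leaves clear gaps does not count, however intense. Pass only lines whose blue between and beyond cells reproducibly exceeds their controls, and confirm your three after 28 days in scaffolds with safranin O and type II collagen staining.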